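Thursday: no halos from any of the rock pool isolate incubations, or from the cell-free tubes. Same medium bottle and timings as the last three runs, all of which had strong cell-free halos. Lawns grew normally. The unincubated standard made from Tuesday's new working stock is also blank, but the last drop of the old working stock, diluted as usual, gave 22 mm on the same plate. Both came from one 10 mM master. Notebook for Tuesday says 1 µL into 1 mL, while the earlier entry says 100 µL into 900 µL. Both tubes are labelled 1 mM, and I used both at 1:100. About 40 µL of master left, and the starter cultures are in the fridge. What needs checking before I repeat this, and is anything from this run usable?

Tuesday's stock is almost certainly 10 µM, a hundredfold too dilute, so your assays received 0.1 µM instead of 10 µM. The run says nothing about degradation, although the 22 mm halo shows the reporter works.

1. Discard Tuesday's tube and flag anything else made from it.
2. Mix 10 µL of master with 90 µL of your usual solvent. This gives enough 1 mM stock for 10 mL of incubations, so scale up if needed.
3. Test it at 1:100, expecting about 22 mm, while growing fresh overnights from the starters.
4. Repeat once that halo appears. If it stays blank, suspect the master and make or order more.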